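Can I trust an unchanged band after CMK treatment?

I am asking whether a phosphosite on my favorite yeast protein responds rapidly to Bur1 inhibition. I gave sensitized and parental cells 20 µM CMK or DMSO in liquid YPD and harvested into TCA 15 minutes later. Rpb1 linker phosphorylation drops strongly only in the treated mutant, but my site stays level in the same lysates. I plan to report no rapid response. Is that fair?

Yes. An unchanged band would be suspect if you had harvested an hour or more after a single dose. Phosphorylation in liquid can rebound within about one cell cycle, which also makes long growth curves unreliable. That is why sensitivity is best scored by spotting dilute cells on roughly 10 µM CMK agar, where arrest can persist for days, and why extended liquid treatments may need another dose every 20–30 minutes.

You harvested at 15 minutes, however, and the linker signal shows that Bur1 was inhibited in those very samples. You need neither plates nor extra doses for this conclusion.

Quantify normally. Use unsaturated exposures, divide the phosphosite signal by the total signal for your protein, and compare CMK with DMSO across biological replicates. Report no detectable change at 15 minutes, with the uncertainty. A site that turns over slowly could still be a Bur1 target.

Experience with recovery is mixed across labs, so keep checking the linker control whenever you change the strain or timing.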